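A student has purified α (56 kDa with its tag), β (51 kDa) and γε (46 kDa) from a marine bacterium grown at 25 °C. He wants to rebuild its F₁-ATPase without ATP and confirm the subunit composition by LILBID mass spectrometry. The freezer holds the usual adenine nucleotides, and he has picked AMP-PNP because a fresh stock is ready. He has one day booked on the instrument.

**1. Which comparison must he set up before committing to that stock, and why?**

He must run ATP, ADP, ATPγS, AMP-PNP and no nucleotide side by side. Even where binding alone drives assembly, AMP-PNP can yield nothing beyond α₂β₂γε while ADP and ATPγS support the whole ring. The last αβ pair seems to tolerate less disturbance at the nucleotide site than the first two, so AMP-PNP alone could falsely suggest a need for hydrolysis. Laboratories differ on this, which is why he must check his own protein. He should incubate α, β and γε at 3:3:1 for an hour at 4 °C, using 2 mM nucleotide and 2 mM MgCl₂.

**2. Where should he look for peaks, and how can he preserve them?**

The masses follow M(n) = 46 + 107n, giving 153, 260 and 367 kDa for one, two and three pairs. He should divide each by charges one to five, then repeat with the mass of ε subtracted, because it falls off readily. Desorption should be gentle, and the ammonium acetate must retain nucleotide and magnesium. Diluting them gives narrower peaks but breaks up the complexes.

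**3. What does he need before reporting a composition?**

He needs a separate assignment of the largest species in every tube, as dimers say nothing about completion. A missing 367 kDa species counts only if ATP produces it at the same settings. He should also seek absent species by size-exclusion chromatography, which weak complexes may survive, and add δ, which appears to bind only finished rings. A spectrum ending at 260 kDa cannot itself distinguish an unclosed ring from a fragile one.

Finally, he should compare ATPase activity with that of cell-assembled F₁. Rebuilt material of the right mass may be a hundredfold less active or worse, although incomplete assembly makes that ratio approximate.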